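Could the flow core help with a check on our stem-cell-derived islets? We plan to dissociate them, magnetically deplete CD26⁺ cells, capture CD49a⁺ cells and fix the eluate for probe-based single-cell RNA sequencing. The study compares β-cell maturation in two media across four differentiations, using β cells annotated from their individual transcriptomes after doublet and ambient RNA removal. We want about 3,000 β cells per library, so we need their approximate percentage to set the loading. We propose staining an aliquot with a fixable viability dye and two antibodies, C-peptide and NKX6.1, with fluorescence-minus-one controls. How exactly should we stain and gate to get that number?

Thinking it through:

The number I need is the fraction of loaded cells that will later be called β from their RNA. The usual double positive gate uses NKX6.1 to exclude cells that contain C-peptide but are really α-like and polyhormonal. Here, though, CD26 depletion should already have removed most of those, and CD49a capture further favours β cells. The remaining C-peptide positive cells with weak NKX6.1 are therefore more likely to be β cells with low protein or poor nuclear staining, which sequencing would still call β. Requiring both markers risks undercounting, perhaps unequally between media if NKX6.1 tracks maturation.

Could C-peptide alone overcount? Enterochromaffin-like cells can carry NKX6.1 but should have little C-peptide, so they fall outside a properly placed gate. Residual polyhormonal or δ cells could get in, but probably too few to upset an approximate loading, and the transcriptomes will settle identity.

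I would take about 200,000 cells from each final eluate before the sequencing fixation, stain with viability dye in protein-free PBS for 20 minutes, wash and fix in 4 percent paraformaldehyde for 15 to 20 minutes. Then I would block and permeabilise in serum with 0.1 percent saponin, incubate with both titrated conjugates overnight at 4 °C and wash twice in saponin buffer.

I'd gate intact cells, singlets and live cells, then plot C-peptide against NKX6.1. The fluorescence-minus-one controls set the minimum boundaries, with the C-peptide cut raised above the sample's own negative population if necessary. Dead cells also enter the loading count after fixation, so the denominator should be all intact singlets.

My choice, with moderate confidence, is to count all live, clearly C-peptide positive cells regardless of NKX6.1, reporting double positives only as a conservative lower estimate. Divide 3,000 by that fraction for the recovery target, so 75 percent means 4,000 cells passing quality control, then apply the platform's usual recovery allowance.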